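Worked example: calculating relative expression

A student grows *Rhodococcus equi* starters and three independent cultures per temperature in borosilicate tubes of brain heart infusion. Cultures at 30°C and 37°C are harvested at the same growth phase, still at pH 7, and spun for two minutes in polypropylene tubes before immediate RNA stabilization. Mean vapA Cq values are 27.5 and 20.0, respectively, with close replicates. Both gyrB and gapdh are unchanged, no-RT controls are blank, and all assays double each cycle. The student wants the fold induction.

Use the 30°C cultures as the calibrator and calculate relative expression in the ordinary way. A vapA baseline becomes doubtful when cells are grown or held in plastic, since some lots can induce the gene even at 30°C. Here all growth, including that of the starters, took place in borosilicate, which is glass. The live cells met polypropylene only during a short spin, so there is no reason to repeat the cultures or add a vessel comparison.

For each gene, the relative quantity is Q = A^(calibrator Cq − test Cq), where A is the amplification factor per cycle. For vapA this gives 2^(27.5 − 20.0), or about 180. Each reference gene has a Q of 1, so dividing by their geometric mean leaves the answer unchanged.

Report approximately 180-fold higher expression at 37°C. Calculate the confidence interval from the independent cultures on the normalized Cq scale, then convert its limits to fold changes. The result is of the expected order, and a low but measurable signal at 30°C is normal.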